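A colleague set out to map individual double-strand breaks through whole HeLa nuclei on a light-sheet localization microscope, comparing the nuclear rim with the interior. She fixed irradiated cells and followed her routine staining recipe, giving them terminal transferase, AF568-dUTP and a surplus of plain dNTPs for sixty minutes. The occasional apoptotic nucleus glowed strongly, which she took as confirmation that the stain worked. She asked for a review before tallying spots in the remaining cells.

Those glowing nuclei have enough ends to shine despite patchy labelling. Her map needs dye at each break, and plain dNTPs probably outpace the bulky analogue, producing some wholly unlabelled tails. She should stain fresh samples for roughly 12 hours at 37 °C, humidified and shielded from light, with 50 µM AF568-dUTP and only 10 µM dNTPs altogether. How much she is missing is unknown. Testing several durations and dNTP levels at one radiation dose will show where net counts stop rising, provided a sample without transferase remains nearly blank.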